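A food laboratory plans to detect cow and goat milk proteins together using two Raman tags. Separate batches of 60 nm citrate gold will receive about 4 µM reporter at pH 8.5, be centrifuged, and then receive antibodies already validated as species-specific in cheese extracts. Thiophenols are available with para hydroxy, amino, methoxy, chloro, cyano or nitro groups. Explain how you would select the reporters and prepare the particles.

Model answer: Cross-reaction between related milk proteins is the obvious concern, but the antibodies have already been validated against it.

What remains is that the signalling molecule occupies the very surface that keeps its carrier dispersed. In any colloid stabilized by charge, replacing the adsorbed ions can weaken repulsion until collisions become permanent. A coating's affinity for water is no guarantee against this.

In this assay the reporter replaces citrate, and the gold must then withstand centrifugation without a protein coat. A poor choice would destroy a batch, or deplete one tag so that its species was under-reported.

Which reporters are safe is an empirical matter. Stability follows the Hammett constant, σp, and not hydrophilicity. Electron-withdrawing groups preserve negative charge, probably by favouring binding as thiolate. The polar donors methoxy (−0.27), hydroxy (−0.37) and amino (−0.66) cause aggregation and should be rejected. Chloro (0.23) is stable, but nitro (0.78) and cyano (0.66) rank highest. Spectra are considered next, and their bands at 1336 and 2225 cm⁻¹ are easily distinguished.

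Buffer 1 mL of colloid to 2 mM borate, add 2 µL of 2 mM reporter in acetonitrile, vortex, and rotate for five minutes. Centrifuge for ten minutes and resuspend in 1 mL of the borate. Add antibody only if the colloid is still red and absorbs near 539 nm as strongly as identically handled uncoated gold.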